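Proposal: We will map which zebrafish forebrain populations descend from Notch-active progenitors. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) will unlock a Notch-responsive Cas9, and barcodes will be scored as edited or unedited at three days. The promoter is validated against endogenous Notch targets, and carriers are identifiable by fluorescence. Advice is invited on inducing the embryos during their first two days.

Review: Promoter fidelity is the obvious concern, but your validation answers it. My concern is that one treatment must prepare an entire population. Such treatments commonly skip cells, whose silence then passes for biology. Cultured cells given several premixed plasmids, for instance, often fail to express them all, for unknown reasons. Here, progenitors that never unlock Cas9 would leave unedited descendants, and you would understate Notch's reach.

One shock edits only about a fifth of brain barcodes, and three spaced shocks seem little better, probably because CreERT2 is supplied so briefly. Instead, heat at 37°C for 35 minutes at 8 hours post-fertilization and incubate overnight in 10 µM 4-OHT. At 24 hours, place embryos singly in PCR tubes with 100 µl of that solution. Run sixteen cycles of 25 minutes at 37°C and 45 at 28.5°C, refreshing the drug after the fourth. Expect roughly 80% editing without detectable extra mortality, though the evidence is thin, so confirm both in your line. Deletions grow larger, so retain short amplicons.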